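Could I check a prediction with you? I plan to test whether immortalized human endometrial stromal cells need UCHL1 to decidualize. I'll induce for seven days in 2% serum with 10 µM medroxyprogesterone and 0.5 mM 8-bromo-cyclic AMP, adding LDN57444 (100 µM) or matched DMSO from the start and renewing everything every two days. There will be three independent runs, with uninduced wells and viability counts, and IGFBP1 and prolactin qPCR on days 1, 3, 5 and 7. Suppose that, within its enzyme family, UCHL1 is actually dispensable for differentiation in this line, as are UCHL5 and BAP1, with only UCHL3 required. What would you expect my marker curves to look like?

Your markers come at the end of a chain, so I would follow it from the medium onwards. Cyclic AMP and progestin start the differentiation programme, which in your scenario needs UCHL3, and that produces the IGFBP1 and prolactin transcripts you measure. Blocking UCHL1 alone would leave the curves unchanged.

However, LDN57444 has nominal biochemical IC50 values of roughly 1 µM for UCHL1 and 25 µM for UCHL3. Your 100 µM is about four times the latter, implying roughly 80% inhibition if that concentration reaches the enzyme. Some compound will bind serum, precipitate or fail to enter cells, and its cellular potency is uncertain. Still, sparing most UCHL3 activity would require losing well over three quarters of the exposure, and low serum with regular renewal works against that.

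At the RNA step, toxicity could also lower the markers. Your viability counts will reveal substantial cell loss, but healthy cells with inhibited UCHL3 would pass that check.

I would therefore expect both markers to rise strongly with DMSO and to be blunted with LDN57444, with little separation on day 1 and a clear gap by days 3 to 7. Uninduced wells should stay low. This would look like a requirement for UCHL1 even though it is dispensable. To assign the effect, knock down or knock out UCHL1 and UCHL3 separately, with rescue. Under your assumptions, only UCHL3 loss will impair decidualization, and the drug should still suppress the markers in cells lacking UCHL1.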